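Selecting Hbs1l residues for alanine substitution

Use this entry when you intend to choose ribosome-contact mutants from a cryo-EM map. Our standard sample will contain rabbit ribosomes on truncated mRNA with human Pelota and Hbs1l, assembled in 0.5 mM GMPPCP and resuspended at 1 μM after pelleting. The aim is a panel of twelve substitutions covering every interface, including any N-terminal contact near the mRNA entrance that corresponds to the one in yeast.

Fit GMPPCP into any compact latch density before choosing N-terminal mutants from it.

1. Record all reagents at their highest concentrations, because the final buffer understates GMPPCP exposure about 500-fold.
2. Inspect the space between h18, h34 and uS3. GMPPCP-like density can appear there even after dilution, though this rests on anecdote.
3. Try the nucleotide first, since borrowing the yeast assignment could have you mutating a nonexistent interface.
4. If it fits, log a probable reconstitution artifact with the assembly concentration. It supports no mechanism, so choose your mutants from well-resolved interfaces elsewhere.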